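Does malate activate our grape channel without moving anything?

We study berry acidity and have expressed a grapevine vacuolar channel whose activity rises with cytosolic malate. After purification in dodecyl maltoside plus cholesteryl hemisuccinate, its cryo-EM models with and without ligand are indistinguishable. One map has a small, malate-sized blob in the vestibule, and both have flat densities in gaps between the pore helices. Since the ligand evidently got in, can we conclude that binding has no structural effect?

Best answer: Maps like these arise by averaging particles that carry whatever bound to them during purification. Yours were surrounded by cholesteryl hemisuccinate (CHS), which becomes concentrated in the micelle. Its sterol can wedge between pore helices while its succinate engages arginines that would otherwise hold malate. Both samples may then settle into the same lipid-plugged states. A blob in the vestibule does not show that malate reached those arginines.

See whether your flat densities extend to likely ligand-binding residues. Then do the decisive experiment: start again from membranes with no CHS in any buffer, change nothing else, and prepare grids with and without malate.

Mask the pore and its side openings, turn symmetry off, and give old and new datasets equal classification effort. Look for lost lipid density and shifted side chains, since unplugging may barely move the backbone.

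This explanation rests on a single channel and may not hold for grape. If the new preparation behaves identically, investigate bilayers and voltage. Until then, restrict your negative result to samples containing CHS.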